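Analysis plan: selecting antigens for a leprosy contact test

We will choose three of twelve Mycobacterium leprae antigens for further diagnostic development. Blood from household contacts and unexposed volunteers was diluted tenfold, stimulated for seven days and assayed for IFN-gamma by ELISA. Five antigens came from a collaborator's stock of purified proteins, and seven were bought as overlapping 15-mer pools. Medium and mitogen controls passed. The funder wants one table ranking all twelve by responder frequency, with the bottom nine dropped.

Seven candidates spent a week in whole blood as short peptides. Blood proteases probably destroy these before proliferating T cells have had enough stimulation, so good antigens can score near zero. The mitogen control cannot detect this. We will therefore neither rank across formats nor drop a candidate on a negative pool.

1. We will first test a known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors. A peptide response seen only overnight would suggest an artifact. This check matters because the evidence is preliminary and laboratories disagree.
2. We will retest all twelve as recombinant proteins at 5 µg/mL in blood diluted 1:10 in RPMI with glutamine, for seven days at 37°C in 5% CO₂.
3. We will aim for endotoxin below about 0.1 EU/mL, calculated as EU/mg × µg/mL ÷ 1,000, because contamination could inflate rankings.
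4. Controls will include medium, mitogen, a known protein antigen and an identically produced irrelevant protein.
5. We will subtract each donor's background, set positivity thresholds from unexposed donors and only then rank the candidates.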